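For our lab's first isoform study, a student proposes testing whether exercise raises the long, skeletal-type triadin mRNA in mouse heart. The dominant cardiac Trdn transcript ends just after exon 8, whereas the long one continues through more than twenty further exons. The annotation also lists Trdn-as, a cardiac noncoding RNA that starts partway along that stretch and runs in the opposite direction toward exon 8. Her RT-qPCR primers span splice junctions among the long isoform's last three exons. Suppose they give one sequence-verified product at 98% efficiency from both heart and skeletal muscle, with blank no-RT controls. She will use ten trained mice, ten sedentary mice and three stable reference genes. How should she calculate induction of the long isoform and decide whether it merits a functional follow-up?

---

The routine calculation would normalize the terminal amplicon to the three references and call the trained-to-sedentary ratio induction of the long isoform. This presumes that cardiac RNA containing the last three exons also contains the beginning of the gene, which has not been measured.

Genomic DNA and mispriming are excluded by the blank controls and verified sequence. Direct amplification of Trdn-as is also implausible, since it runs away from the terminal exons and would not carry the sense splice junctions.

Its promoter is harder to dismiss. Active mammalian promoters often fire in both directions, and divergent transcription from this one would run in the sense direction toward the last Trdn exons. Such transcripts are usually degraded quickly, but this one would meet genuine splice sites and a polyadenylation signal. It could become a stable, truncated RNA giving exactly the same amplicon at the same efficiency. Exercise could then raise the signal by activating that promoter, without producing any skeletal-type triadin. The skeletal muscle result cannot distinguish these origins in heart.

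This truncated RNA is a hypothesis, and some authentic long message in heart is plausible. However, the long form is a minor cardiac species, so even modest internal initiation could rival it. The risk is substantial enough that the terminal assay cannot decide alone.

The same twenty samples should therefore also be assayed across the long-specific splice from exon 8 into the continuing exons, upstream of the Trdn-as start. For each assay, the efficiency-corrected quantity is divided by the geometric mean of the references. Groups are compared on the log scale, with each mouse as one replicate, and reported as a fold change with a confidence interval. If both assays rise, long-range RT-PCR from the shared early exons to the last exon, with sequencing, should establish that a continuous coding message exists in trained hearts.

Functional follow-up is merited if both regions rise comparably and that message is found. A rise confined to the terminal exons should not be called long-isoform induction.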